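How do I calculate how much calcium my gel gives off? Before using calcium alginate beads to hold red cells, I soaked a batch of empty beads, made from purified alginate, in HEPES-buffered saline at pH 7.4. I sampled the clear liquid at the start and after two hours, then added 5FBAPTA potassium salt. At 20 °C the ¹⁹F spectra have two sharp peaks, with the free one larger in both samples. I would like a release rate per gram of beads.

A hurried answer borrowed from red cell work would scale up your bound peak by half and overstate the calcium released. Your two peaks can be used as they stand.

The concern behind that adjustment arises when 5FBAPTA is inside red cells. Part of its calcium complex apparently associates with protein, probably hemoglobin, and drops out of a 20 °C spectrum, taking something like a third of the chelated calcium with it. The remedy there is to wash, lyse, record at 37 °C and add the broad peak near 7.3 ppm to the bound pool. Even then, the share is too uncertain to use as a fixed multiplier.

Your beads were empty, and your tube contains buffered saline and indicator. With no protein to hide the complex, the standard analysis applies:

1. Make sure the delay between scans allowed full relaxation, about five times the longer T1. Staying at 20 °C is fine.
2. Integrate the free peak, F, and the calcium-bound peak, B, about 5.8 ppm away.
3. Work out f = B/(F + B) for each sample.
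4. Multiply f by the indicator concentration in the tube. At usual NMR concentrations, your excess of free indicator captures nearly all the dissolved calcium.
5. Correct for dilution on adding the indicator, then multiply by the bath volume to get moles of calcium.
6. Subtract the starting amount and divide by two hours and by the bead mass.
7. Repeat with saline alone and subtract any change due to calcium from the container.

The answer is the average release rate over the soak. For a routine check, spike a sample with a known amount of indicator and confirm that the original two areas match what you first added. Revisit the analysis when you begin measuring indicator loaded into the cells themselves.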